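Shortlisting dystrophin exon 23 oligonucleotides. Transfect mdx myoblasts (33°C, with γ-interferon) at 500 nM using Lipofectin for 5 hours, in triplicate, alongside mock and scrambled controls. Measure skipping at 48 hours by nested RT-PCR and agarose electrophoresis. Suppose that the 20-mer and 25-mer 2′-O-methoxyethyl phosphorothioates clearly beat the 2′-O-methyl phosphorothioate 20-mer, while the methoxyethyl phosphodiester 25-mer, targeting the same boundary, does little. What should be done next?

Lipofectin transfection was developed for negatively charged nucleic acids and relies on that charge to form complexes. All four candidates are polyanions, so none is excluded in the way a neutral morpholino would be. The phosphodiester could still differ in release, nuclear retention or stability, since phosphorothioates bind proteins more strongly and resist nucleases better. Those differences could account for its whole deficit, but they are real properties of the backbone and unlikely to reverse in muscle, where phosphorothioate linkages generally help uptake and persistence. Its poor showing is a fair reason to give it low priority, without implying that it cannot bind its target.

The cells deserve a thought as well. At 33°C with γ-interferon, conditionally immortalised myoblasts remain proliferative and express little dystrophin, and myotubes could take up or respond to oligonucleotides differently. To overturn the shortlist, however, differentiation would have to favour one chemistry enough to reverse a clear gap at the same splice site. Lipofection largely bypasses natural uptake, and the target sequence and core splicing machinery are shared. Absolute skipping may well change, but a reversal is unlikely.

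Nested PCR favours the shorter, skipped product, so the band ratios will probably exaggerate efficiency. Every treatment produces the same two amplicons, however, so a clear, replicated ordering should survive, even if close candidates cannot be separated.

The next step is to advance both methoxyethyl phosphorothioates, keep the 2′-O-methyl 20-mer as the benchmark, and set the phosphodiester aside. Run a dose response, for example from 50 to 1,000 nM, with viability measurements and a quantitative junction assay, and sequence the skipped band to confirm the exon 22 to 24 junction. Then confirm skipping and dystrophin restoration in myotubes or by intramuscular injection in mdx mice. The matched 20-mers provide the cleanest comparison of sugar chemistry, while the dose response should show whether the extra five bases are worthwhile.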